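UnaG is a green protein that fluoresces only while it holds bilirubin. In single-molecule localization imaging under 488-nm light, it keeps blinking when oxygen is scavenged and bilirubin is added, even in live cells. It is tempting to keep the medium aerated, both to sustain blinking and to spare the cells, but this costs photons. With glucose oxidase, isolated UnaG switches off about five times more slowly, and single molecules in fixed cells are brighter. The size of these gains in live cells isn't established.

Prolonged illumination at 300 W/cm² also halts the movement of unprotected Cos7 cells. In medium containing glucose oxidase, catalase and bilirubin, they survive for more than 3 hours after up to 15 minutes at that intensity.

UnaG goes dark mainly because its bound bilirubin is photo-oxidized, so removing oxygen prolongs the bright state. Thiol, iodide and ascorbate do not prolong it. The protein recovers by binding fresh bilirubin. Why the cells are protected is unsettled. The enzymes may lower reactive oxygen species, or bilirubin, which absorbs blue light, may be enough by itself. Use the additives together.

A working live-cell medium is phenol-red-free, high-glucose DMEM with 75 mM HEPES at pH 8, 2% w/v glucose, 560 µg/mL glucose oxidase, 400 µg/mL catalase and 300–1000 nM bilirubin. An intensity of about 300 W/cm² works, and no ultraviolet activation is needed.

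Tune blinking with bilirubin and light, rather than by admitting oxygen. In isolated UnaG, the on-rate rises linearly with bilirubin and the off-rate with intensity. Check for overlapping spots, and if you find them, try lowering bilirubin first. This costs speed, and with no added bilirubin, acquisition takes so long that moving structures blur. For one-second live images, a workable route is to accept overlap and use high-density analysis.

In live cells, recovery slows over repeated cycles despite added bilirubin. On limited evidence from the endoplasmic reticulum, blinking lasts over 15 minutes, with localization counts settling at about half their starting level.

Survival doesn't establish normal physiology, particularly for oxygen-dependent processes. Don't count on the same protection in other cell types, or with stronger or multicolor illumination. Whatever your cells, follow their movement, shape and viability after your intended light dose, alongside unilluminated cells in the same medium and in ordinary medium.

Unless the process that you study needs oxygen or your cells tolerate the medium poorly, use the scavenger with bilirubin.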